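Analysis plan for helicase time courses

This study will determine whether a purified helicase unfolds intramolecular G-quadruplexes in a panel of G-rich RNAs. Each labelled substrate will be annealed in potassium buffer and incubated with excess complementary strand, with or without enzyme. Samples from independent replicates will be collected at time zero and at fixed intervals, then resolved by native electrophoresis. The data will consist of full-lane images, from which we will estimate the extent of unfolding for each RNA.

We will measure unfolding by depletion of the intramolecular band itself. Duplex yield is unsuitable because a coexisting intermolecular quadruplex can account for all of it, an error that control subtraction cannot remove.

Intramolecular, duplex, intermolecular and any other RNA bands will each be divided by their combined signal and plotted over time. The primary outcome will be U(t) = 1 − m(t)/m(0), with m denoting the intramolecular fraction. Attributing unfolding to helicase will require a reproducibly greater decline than with complementary strand alone. Unchanged m will be reported as no detectable intramolecular unfolding, regardless of product yield.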